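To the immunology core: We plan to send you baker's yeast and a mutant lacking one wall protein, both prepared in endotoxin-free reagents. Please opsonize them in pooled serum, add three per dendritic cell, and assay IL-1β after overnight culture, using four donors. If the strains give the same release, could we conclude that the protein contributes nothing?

Stray endotoxin swamping the comparison is the usual fear, but your reagents take care of that.

We would hesitate because your deletion could change a second quantity that feeds the readout, and a group with more of that quantity looks stronger than it is. In fly intestines, a cell-death inhibitor can enlarge stem cells, for unknown reasons. Bigger cells have more convoluted outlines, so enlargement can pass for a shape defect.

Your counterpart of size is the number of yeast engulfed. A weaker but more readily eaten mutant might tie with its parent, and you would wrongly clear the protein. This is only a suspicion, borrowed from macrophages and bacteria.

Three yeast added per cell need not mean equal numbers inside, so let us stain them in different colours before and after permeabilizing the cells. Internal yeast carry only the second colour. We would measure uptake and IL-1β with and without opsonization, which may itself dampen release. Because signalling can also start at the surface, extra uptake alone won't establish masking. Please send enough for a dose series, so that we can look for a deficit at matched internal loads.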